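Dear student,

Half an hour with a little DNase can make RNA appear on the fibres of a Pseudomonas biofilm. The RNA is there all along, but the extracellular DNA that holds it keeps fluorescent probes out. An undigested sample invites the verdict that there is none.

Biochemists risk a similar verdict when testing proteins against lipid spots. If the membrane is soaked in blocking protein first, a true partner may fail to bind, possibly because the lipids lie beneath the blocker. Neither blank distinguishes an absent target from an unreachable one, which brings me to your proposal.

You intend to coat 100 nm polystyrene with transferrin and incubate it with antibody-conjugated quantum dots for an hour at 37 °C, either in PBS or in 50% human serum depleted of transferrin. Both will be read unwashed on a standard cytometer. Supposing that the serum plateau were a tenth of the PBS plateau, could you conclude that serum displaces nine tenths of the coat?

You would be reading disappearance from a probe's failure to bind amid other large molecules. These can lower a signal simply by being in the way. Transferrin is your RNA or lipid, and serum supplies the obstruction, so you would overstate displacement, perhaps inventing it entirely. One difference matters: if the particles are meant to work in serum, the obstruction is itself worth reporting.

A tenth is just what an intact coat can give. Labelling in 50% serum runs at 5–20% of the buffer level even after depletion, probably because a loose protein layer screens the epitopes.

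Keep all samples near 10¹² particles/mL, so that the laser deliberately sees many at once, and add two controls. Wash serum-exposed particles and label them in PBS, which should restore the signal unless the coat has been lost or covered by firmly adsorbed proteins, possibilities to check on a gel. Label others in PBS, wash them and read in serum, which should preserve it unless detection is impaired. Measure residual free transferrin too, since competition would mimic screening. If that is negligible and both controls match PBS, conclude that serum hinders binding to a retained coat.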